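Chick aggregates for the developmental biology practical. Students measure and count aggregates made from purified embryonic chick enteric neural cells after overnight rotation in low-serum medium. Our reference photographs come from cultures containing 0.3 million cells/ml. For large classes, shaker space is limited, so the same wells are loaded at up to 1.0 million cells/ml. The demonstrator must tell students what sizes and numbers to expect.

1. Provisionally expect crowded wells to give smaller aggregates and disproportionately more of them. Although growth is self-limiting, quail aggregate size declines above roughly 0.5 million cells/ml, so our photographs may mislead.

2. Test both loadings beforehand, because the evidence is limited and chick may differ.

3. Multiply the usual count by the density ratio and by mean(old diameter³)/mean(new diameter³). This conserves cells, assuming negligible division and unchanged incorporation and packing.

4. Select magnification on the crowded sample, trying 20× first, so that students do not overlook small aggregates.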